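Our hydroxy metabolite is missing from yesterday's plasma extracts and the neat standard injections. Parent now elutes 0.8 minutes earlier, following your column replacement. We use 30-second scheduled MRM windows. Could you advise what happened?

Most likely, the metabolite now elutes before its MRM window opens on the replacement column. A 30-second window allows only 15 seconds either side of the expected time, and parent has moved by 48 seconds. Parent may still show because its window is wider or was updated. Losing the metabolite in neat standards as well argues against extraction or plasma suppression. The retention times should have been checked and the windows reset after the column change.

To confirm, inject a mid or high standard with scheduling off, monitoring parent, metabolite and internal standards across the whole run. Send the flow to the source throughout, because an earlier peak could also fall in the divert-to-waste period. The metabolite may not have shifted by exactly 0.8 minutes.

If it appears, check why retention moved before resetting anything, as that is a large shift for a like-for-like replacement. Verify the column's phase, dimensions and particle size, equilibrate with about 20 column volumes, and check the oven temperature and mobile phases. Once three consecutive injections agree, recenter the windows, widen them to 60 to 90 seconds and adjust the divert times. Keep at least 12 points across each peak. Then run an extracted blank and low QC, since earlier elution can bring more suppression or coelution with an isomer or glucuronide.

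If it is still absent, inject a freshly prepared standard and check the transition against the last working method. Infusing the standard will confirm that the instrument detects it. If infusion works but injection doesn't, try the old column or another of the original type.

Yesterday's metabolite results cannot be recovered by reprocessing if the signal was never acquired, so record them as invalid rather than below the quantification limit. Keep the extracts cold and reinject them with the calibrators and QCs if they are within established stability, or otherwise re-extract. Check that the parent and internal standard peaks weren't clipped before accepting those results.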